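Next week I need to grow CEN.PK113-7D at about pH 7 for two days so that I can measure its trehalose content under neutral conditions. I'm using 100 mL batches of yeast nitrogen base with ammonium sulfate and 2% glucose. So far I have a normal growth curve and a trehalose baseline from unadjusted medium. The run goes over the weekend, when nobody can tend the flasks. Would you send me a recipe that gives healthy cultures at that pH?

Split your nitrogen between urea and ammonium sulfate, at 2.5 g/L of each, and switch to a base without added ammonium. Urea's upward pull counters much of the acid from ammonium use. Going all the way to urea risks sluggish growth and rising pH.

That lets you get by with 16.5 mM Na₂HPO₄ and 1.8 mM citric acid. Resist doubling these, since roughly 35 mM already brings a long lag at pH 7. Set the pH, then sterile-filter. Allow for a drop of about half a unit, and verify growth and pH in one flask first, as batches vary.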